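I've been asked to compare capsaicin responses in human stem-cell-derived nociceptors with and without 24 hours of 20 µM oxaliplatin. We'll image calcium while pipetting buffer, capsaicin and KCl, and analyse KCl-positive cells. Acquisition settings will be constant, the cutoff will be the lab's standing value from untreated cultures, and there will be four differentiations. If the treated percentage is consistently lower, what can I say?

Cell death is the obvious objection, but dead cells fail the KCl test and never enter the denominator.

What catches my eye is the sham addition. Wherever a sham has effects of its own and also sets the standard, real responses get discounted. Oxaliplatin can make these neurons react to buffer, and a cutoff computed from those reactions rises enough to manufacture just this sort of decline.

But that needs a route from the treated cells' buffer signals to the cutoff, and here there is none. Our number comes from untreated cultures and stays put whatever treated cells do. Mechanical responses during capsaicin addition could only add positives, so they couldn't explain a fall either.

I would take the decrease at face value, and report that fewer of the excitable treated neurons give an above-threshold calcium response to capsaicin.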